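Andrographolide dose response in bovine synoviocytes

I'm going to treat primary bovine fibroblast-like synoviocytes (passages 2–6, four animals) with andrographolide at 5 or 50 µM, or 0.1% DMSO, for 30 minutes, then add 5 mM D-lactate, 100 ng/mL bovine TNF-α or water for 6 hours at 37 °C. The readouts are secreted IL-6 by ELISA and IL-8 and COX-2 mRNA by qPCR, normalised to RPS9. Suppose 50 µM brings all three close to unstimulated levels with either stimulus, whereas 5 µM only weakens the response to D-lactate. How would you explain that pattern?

The most likely explanation is that andrographolide inhibits, in a dose-dependent way, an inflammatory pathway shared by both stimuli, most plausibly NF-κB, and that the response to D-lactate is easier to suppress than the response to TNF-α.

IL-6, IL-8 and COX-2 all depend heavily on NF-κB for their induction. Andrographolide is an electrophile that can modify reactive cysteines, including one in the DNA-binding region of the p50 subunit. Blocking such a common step would bring all three readouts down together, whichever stimulus was used, as you see at 50 µM.

At 5 µM, inhibition would be partial. TNF-α at 100 ng/mL is a very strong, probably saturating stimulus, so enough signalling could remain to drive nearly full expression. D-lactate at 5 mM is probably a weaker stimulus with less reserve, so the same partial block would visibly reduce its effect. D-lactate might also rely more on an upstream step that is especially sensitive to the drug, such as PI3K/Akt signalling, but the pattern does not require a second target.

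It is natural to wonder whether 50 µM simply kills the cells, since that would lower secreted IL-6. However, IL-8 and COX-2 are measured relative to RPS9, and losing cells would reduce the reference along with the targets. The exposure is also only 6.5 hours, and erasing the induction through cell death would take extensive damage, evident as detached monolayers and poor RNA yields. Cell loss is therefore an unlikely explanation for all three results.

These readouts do not identify the molecular target, so NF-κB remains an inference. To distinguish stimulus strength from pathway selectivity, titrate TNF-α down until its response matches that to D-lactate. If strength is the explanation, 5 µM should then weaken both to a similar degree.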